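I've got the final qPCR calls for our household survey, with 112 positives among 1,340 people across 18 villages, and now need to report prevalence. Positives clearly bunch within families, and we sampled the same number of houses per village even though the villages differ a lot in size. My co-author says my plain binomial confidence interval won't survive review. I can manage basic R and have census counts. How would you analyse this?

I'd report a weighted prevalence with a cluster-adjusted interval, using R's survey package. Your co-author is right: the crude 8.4% overrepresents small villages, and the binomial interval treats relatives as independent.

Make one row per person, with pos coded 0/1 and unique household IDs. Assuming you randomly chose the villages from a larger area and tested everyone in each selected house, run:

```r
library(survey)
d$w <- d$census_houses / d$sampled_houses
des <- svydesign(ids = ~village, weights = ~w, data = d)
svyciprop(~pos, des, method = "logit", df = degf(des))
svymean(~pos, des, deff = "replace")
```

Both house counts are per village. Clustering by village also covers the bunching within families, so you don't need a separate household term.

Adjust this if your design differed:

- If these 18 villages are the whole population of interest, use ids = ~household and strata = ~village. This usually gives a narrower interval, but it applies only to those villages.
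- If villages were selected with probability proportional to size, equal numbers of houses make the sample roughly self-weighting. Set the weights to 1 and keep the clustering.
- If your census counts people rather than houses, use village population divided by the number tested there as the weight.
- If participation was uneven, for example with working men often away, use postStratify() to match the census age and sex totals, since infection often varies with both.

Before running it, check for missing weights and confirm that they sum to roughly the census population of the villages. Also see whether one large village drives the estimate, and say so if it does. A mixed model is useful for studying risk factors or household correlation, but its intercept won't give you population prevalence.

In the paper, give 112/1,340, the weighted prevalence with its 95% interval, the design effect, and the numbers of households and villages. Add a sentence explaining the weights, and put village-level counts in a supplement.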